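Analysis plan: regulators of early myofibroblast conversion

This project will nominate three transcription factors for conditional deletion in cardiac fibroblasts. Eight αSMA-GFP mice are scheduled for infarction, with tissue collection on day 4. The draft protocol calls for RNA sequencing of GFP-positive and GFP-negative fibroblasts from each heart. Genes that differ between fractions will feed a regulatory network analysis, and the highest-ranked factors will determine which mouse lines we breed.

The day 4 harvest falls while αSMA is switching on, before the reporter reliably marks it. Green cells should be mostly genuine, but roughly four fifths of αSMA-positive cells may be dark. They would dilute the expression differences feeding the network, and the green minority may be unrepresentative. Narrower gates cannot correct this. Reporter delay is the likely cause, but evidence is limited to one line, so we will verify the labels first.

1. We will co-stain GFP and intracellular αSMA in pilot day 4 hearts, excluding immune, endothelial and mural cells. Identically processed injured nontransgenic tissue, fluorescence-minus-one controls and uninjured fibroblasts will set thresholds.

2. We will measure sensitivity, s, as the green share of αSMA-positive cells; purity, v, as the αSMA-positive share of green cells; and p as the αSMA-positive share of fibroblasts. Negative-gate contamination is c = p(1 − s) / (1 − ps/v). We will calculate it even if sensitivity is high, because it rises with p.

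3. Live GFP sorting will proceed only if s and v exceed 90% and c is below 10%. These are working targets.

4. Otherwise, as expected, we will sort on protein. Cells will receive fixable viability dye and surface antibodies, undergo RNA-preserving fixation and permeabilization, and be stained for αSMA with RNase inhibitors. We will collect antibody-positive cells and cells negative for both antibody and GFP. This workflow needs an RNA quality pilot and fixation-compatible extraction and library preparation.

5. If RNA quality is inadequate, we will validate day 10, when agreement should be high, acknowledging that initiating factors may be missed. Any early live sort will be reported as reporter-positive cells versus a mixed population.

6. Before sequencing, we will assay αSMA protein and Acta2 RNA in both fractions, especially the negative one. Rechecking GFP would test only the sorter.

7. Verified fractions will enter differential expression analysis, paired by heart, followed by network ranking.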